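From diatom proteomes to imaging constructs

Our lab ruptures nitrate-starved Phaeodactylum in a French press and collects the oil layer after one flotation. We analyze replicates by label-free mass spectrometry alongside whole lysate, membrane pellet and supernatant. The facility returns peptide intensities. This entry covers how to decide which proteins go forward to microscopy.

A single flotation after harsh rupture gives a crude fraction, where a real coat protein may be unenriched against every control. Measuring intensities does not change that.

1. Confirm intact droplets by staining and check that the coat marker is plentiful. Its ratio can mislead, so never use it to reject a batch or set thresholds.
2. Require two peptides and presence in every oil replicate, to remove sporadic identifications.
3. Divide each protein's summed intensity by its number of theoretically observable peptides, normalize to the sample total, and average replicates. This corrects for size and loading.
4. Accept the top tenth outright, because demanding enrichment loses coat proteins. Exclusive detection, enrichment above tenfold over any control, induction above fivefold or lipid-related homology also qualifies.
5. Remove obvious contaminants and clone in abundance order, breaking near ties by enrichment over all controls. Keep a few abundant, unenriched proteins. Neither induction nor predicted anchors should overturn this order, since residents can lack both.
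6. Check fusions against a neutral lipid dye, because support for this ranking is thin and comes from spectral counts.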